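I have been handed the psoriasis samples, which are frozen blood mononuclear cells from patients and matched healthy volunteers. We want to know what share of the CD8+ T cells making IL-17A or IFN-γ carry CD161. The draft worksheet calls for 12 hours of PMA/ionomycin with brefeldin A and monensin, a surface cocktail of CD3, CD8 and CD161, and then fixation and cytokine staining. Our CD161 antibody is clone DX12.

The timing of the CD161 stain worries me. This stimulation sharply lowers surface CD161, apparently by internalization, so the worksheet would score many responders as negative. DX12 can recover at least some of that signal in permeabilized cells, so I will move it to the cytokine cocktail.

After the viability dye and surface CD3 and CD8, I will fix and permeabilize with Foxp3 buffers and block Fc receptors. CD161, IL-17A and IFN-γ antibodies then go in together, in permeabilization buffer, for 30 minutes at 4°C, followed by two washes in that buffer. Permeabilized fluorescence-minus-one controls will set my gates.

For each cytokine, I will divide CD161+ CD8+ producers by all CD8+ producers and label the result as combined surface and intracellular CD161.

The size of the undercount is uncertain, so I will first try both staining orders on stimulated and unstimulated cells from a few donors. The stimulated CD161+ frequency divided by the unstimulated frequency should be nearer one with the later stain, although recovery may be incomplete.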